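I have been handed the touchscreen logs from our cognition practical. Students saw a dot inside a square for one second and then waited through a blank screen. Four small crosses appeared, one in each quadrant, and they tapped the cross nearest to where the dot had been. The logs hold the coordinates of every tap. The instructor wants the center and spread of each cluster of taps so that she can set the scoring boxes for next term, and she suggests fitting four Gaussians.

Am I entitled to fix the number at four? I would not be if students had tapped freely at the remembered spot and I wanted to know what attracts their memories. A four-component fit would then return four centers however many regions there were, merging neighbors along the way. I would have to pass each response on as another person's target, repeat until the distribution settled, and map the whole density.

Here, though, students aimed at one of four visible crosses. Memory affected which cross they chose, but the display set the number of destinations. The scatter around each cross is aiming error, which is just what the scoring boxes need to cover. The suggested fit is right.

I will fit four Gaussians, starting each mean at its cross and leaving the covariances free. I will overlay the fit on the raw taps to catch stray touches. Then I will send her each mean, with a box extending three standard deviations either side along each axis, after checking that the boxes do not overlap.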